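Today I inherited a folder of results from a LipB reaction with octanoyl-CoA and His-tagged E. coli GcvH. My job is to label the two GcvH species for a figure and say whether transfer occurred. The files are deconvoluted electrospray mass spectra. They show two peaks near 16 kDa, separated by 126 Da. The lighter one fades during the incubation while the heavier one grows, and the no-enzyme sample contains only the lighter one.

Is there any reason to reverse the obvious assignment? With this protein there would be if I were looking at a 12% SDS gel, where the octanoylated form runs below apo and so looks lighter. That is a matter of electrophoretic mobility, which tracks mass poorly for small acidic proteins. My data come from a mass spectrometer, so detergent binding and movement through acrylamide play no part. Adding an octanoyl group must raise the measured mass by 126 Da.

I will therefore label the lighter peak as apo-GcvH and the heavier peak as octanoyl-GcvH. The time dependence and the no-enzyme control both agree with that reading.

The remaining work is routine. I will compare the lighter mass with the value calculated for our tagged construct, check that all files were deconvoluted with the same settings, and stack the spectra in time order with the control underneath. The legend can say that LipB transferred one octanoyl group. I will avoid quoting exact conversion from peak heights, since the two forms may ionize differently.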